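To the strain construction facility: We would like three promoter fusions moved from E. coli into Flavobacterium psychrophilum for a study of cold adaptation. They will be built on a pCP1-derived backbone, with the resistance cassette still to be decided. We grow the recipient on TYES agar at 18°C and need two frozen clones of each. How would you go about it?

Thank you for asking before cloning, because the cassette decides whether a colony means anything. Whenever survival is used to find altered cells, any unaltered cells that also grow get collected with them, and a crowded plate can conceal a complete failure.

For you, that would mean freezing ordinary recipients and later mistaking their lack of signal for silent promoters.

We would avoid tetQ. Tetracycline TYES can carry hundreds of recipient colonies by days 6–7 after a mating with no plasmid in it at all, so those numbers are no evidence of transfer. Why this happens has not been established.

Please use the aac(6′)-aph(2″) coding sequence in its place, retaining the existing expression signals. On 10 µg/mL gentamicin, transconjugants appear in roughly 3–4 days and the plasmid-free mating stays clear. The evidence comes from a single strain, so also send your donor without plasmid. We will match cell numbers, plate batch and incubation, inspect daily, and pick while that control is bare. Each clone will be restreaked and checked by plasmid extraction before freezing.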